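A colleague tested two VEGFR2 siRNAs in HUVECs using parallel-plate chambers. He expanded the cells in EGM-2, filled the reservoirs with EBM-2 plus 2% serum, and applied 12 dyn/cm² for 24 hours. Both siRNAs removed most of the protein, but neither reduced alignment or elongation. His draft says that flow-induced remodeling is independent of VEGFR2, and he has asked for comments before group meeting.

Repeat the knockdown in M199 and EBM-2 side by side before keeping that sentence. Using the base of the growth medium was natural, but low-serum EBM-2 is a condition in which HUVECs remodel normally after VEGFR2 depletion. In M199, depletion hinders both alignment and elongation. A third siRNA would not expose this difference, and neither would a phosphorylation assay, since shear activates the receptor in EBM-2 too.

For the repeat, seed fibronectin-coated chambers at 100,000 cells/cm² and culture for 48 hours. EGM-2 remains suitable for that period. Exchange it four hours before flow for one base or the other, each containing 2% serum and antibiotics, then run 24 hours at 15 dyn/cm². Every donor should appear in every condition.

M199 also reveals the defect at 12 dyn/cm² when made with 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin. Those additions are not needed for the effect, however, and would confound this comparison.

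Add Tie-2 knockdown, which should blunt both responses regardless of base. Inspect those cells for mild detachment in low-serum M199.

Use VE-cadherin staining to fit ellipses to upwards of 500 cells per chamber, sampling five fields or more. Summarize each chamber by its major-to-minor axis ratio, its parallel fraction and its perpendicular fraction. Test the medium-by-knockdown interaction directly, because significance in one medium and none in the other does not establish a difference. Let this pilot's effect sizes determine further replication.

Nobody knows why the base matters, and support comes from a single laboratory, which is another reason to run both. Meanwhile, the draft should say only that knockdown caused no detectable impairment in EBM-2 with 2% serum at 12 dyn/cm².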